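At pH 5.8, a tablet made with the polymer HPMCAS-HF can deliver more dissolved drug than ordinary crystals do. At pH 5.0, also plausible in a fed monkey's intestine, that lead can vanish, probably because the trapped drug crystallizes.

Similarly, a doughnut-shaped activity pattern looks clearer in recorded navigation neurons than in simple simulations when analysts keep the busiest moments. Choose moments randomly, and the simulations win. Each verdict rests on a setting applied equally to all contestants.

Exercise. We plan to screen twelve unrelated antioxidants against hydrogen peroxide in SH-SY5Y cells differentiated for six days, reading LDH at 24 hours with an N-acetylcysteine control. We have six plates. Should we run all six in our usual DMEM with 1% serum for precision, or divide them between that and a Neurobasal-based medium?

Solution. The first option judges unrelated candidates at one setting, and replication cannot recover what that setting suppresses. Like the pH or the sampling rule, the medium could pick the winners, costing us real protectants.

Divide the plates. For unknown reasons, DMEM with 1% serum can conceal rescue that Neurobasal reveals without pretreatment, although carnosic acid is the only established example. N-acetylcysteine succeeds in both, so it would not alert us.

Change three plates to serum-free Neurobasal-A with 0.4% antioxidant-free B27 one day ahead. Use peroxide doses that give matched injury, include 5 µM carnosic acid throughout, and test the compound-by-medium interaction.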